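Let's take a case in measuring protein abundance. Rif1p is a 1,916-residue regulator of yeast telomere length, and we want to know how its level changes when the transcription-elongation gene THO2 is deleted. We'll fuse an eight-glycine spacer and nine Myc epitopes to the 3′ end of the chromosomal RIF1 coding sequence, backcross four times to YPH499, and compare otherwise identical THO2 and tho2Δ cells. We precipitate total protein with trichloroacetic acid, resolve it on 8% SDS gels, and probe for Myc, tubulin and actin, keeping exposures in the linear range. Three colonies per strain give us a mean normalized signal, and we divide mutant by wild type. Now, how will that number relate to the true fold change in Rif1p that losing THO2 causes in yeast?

Our ratio should approximate the true fold change, within the scatter of a three-colony western blot. We might wonder whether nine Myc epitopes alter Rif1p's expression or function, but both strains carry the same allele, so any constant effect on synthesis, stability or detection divides out. To mislead us, the tag would have to change how strongly Rif1p depends on THO2. Long transcripts are especially sensitive to losing THO, but we are adding only roughly 400 bases to about 5,750, under the native promoter, so a large extra effect is unlikely. If we measure 0.4, we conclude that the mutant has about 40% of the wild-type Rif1p level.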